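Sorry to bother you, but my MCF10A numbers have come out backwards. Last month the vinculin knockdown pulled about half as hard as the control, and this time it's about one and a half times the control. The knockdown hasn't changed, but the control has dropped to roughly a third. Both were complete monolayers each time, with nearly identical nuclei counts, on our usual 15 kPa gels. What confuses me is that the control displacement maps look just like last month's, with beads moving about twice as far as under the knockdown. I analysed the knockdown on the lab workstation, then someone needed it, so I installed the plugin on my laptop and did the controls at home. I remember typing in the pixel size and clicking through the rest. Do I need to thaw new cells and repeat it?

No, don't thaw anything yet. The laptop almost certainly used the plugin's default gel stiffness instead of your 15 kPa. Your displacements are unchanged, so the discrepancy arises when they are converted to stress, which scales directly with Young's modulus. A setting of 5 kPa would give exactly a third of the expected control traction, turning a knockdown ratio of 0.5 into 1.5.

Check the modulus on the laptop, enter 15 kPa (15000 if it asks for pascals), and rerun one control field from its existing displacement file. It should return to about last month's value. If the modulus was already right, compare the regularisation setting next, since extra smoothing lowers traction, then the pixel size, Poisson ratio and plugin version. Running the same file on both machines will confirm when they agree.

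Then reprocess both groups on one machine with identical settings, rather than just tripling the controls, because other defaults may differ too. Save a macro or a screenshot of the settings with the results. With control beads still moving twice as far, it looks as though you have reproduced last month's finding.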